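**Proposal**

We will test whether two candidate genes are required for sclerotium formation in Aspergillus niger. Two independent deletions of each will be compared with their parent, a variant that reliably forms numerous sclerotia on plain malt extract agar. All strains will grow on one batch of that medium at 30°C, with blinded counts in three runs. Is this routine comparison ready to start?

**Review**

I checked whether a single unchallenged condition could leave the process idle, making defective strains resemble healthy ones. Weakened zebrafish muscle can pass inspection that way, probably because resting larvae swim too little to tear it.

That failure needs a control that isn't performing the function. The common laboratory strain of A. niger is such a control: it makes essentially no sclerotia on ordinary plates, so its mutants need scoring on malt extract agar with 1% Triton X-100.

Your parent already makes them on the very medium proposed. The process is running, and losing a gene required for it will show as a fall from a substantial count. No inducer is needed. Start as written, and compare sclerotia per colony with the parent within each run.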